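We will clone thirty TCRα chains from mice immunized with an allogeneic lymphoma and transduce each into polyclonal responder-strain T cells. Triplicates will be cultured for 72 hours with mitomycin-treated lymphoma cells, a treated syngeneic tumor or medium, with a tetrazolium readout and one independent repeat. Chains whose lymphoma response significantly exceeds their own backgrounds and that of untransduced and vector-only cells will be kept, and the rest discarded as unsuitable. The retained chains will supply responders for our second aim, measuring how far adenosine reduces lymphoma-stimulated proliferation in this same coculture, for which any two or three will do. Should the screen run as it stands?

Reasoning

Each introduced α chain will pair with many endogenous β chains, so only some transduced cells will recognize the lymphoma, and polyclonal cells already have an allogeneic response. The untransduced and vector-only comparisons account for that baseline, while syngeneic tumor and medium expose nonspecific activation. The independent repeat limits chance hits among thirty candidates.

The less obvious issue is that mitomycin stops division without promptly stopping metabolism. The lymphoma cells will still reduce tetrazolium, and responding T cells may kill them. A strongly cytotoxic culture could therefore lose tumor signal as it gains T cell signal, causing a good chain to be discarded. That would matter if the goal were to rank chains or catalogue every reactive one. Here any two or three suffice, and killing pushes toward missed hits rather than false ones. Surviving lymphoma also contributes to the vector-only wells, so its metabolism alone should not make a chain pass.

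Selection will favor chains that give a clear net increase in this particular coculture, which suits their intended use. Too few might pass, but that would be evident immediately and could be addressed then. Rejected chains simply should not be described as nonreactive.

The same interaction matters more once adenosine is added. Suppressing cytotoxicity could preserve lymphoma cells, whose signal would partly hide a fall in T cell proliferation. That affects how the later effect is measured, without undermining the choice of responders.

Yes, the screen can run as it stands, with good confidence that chains passing both rounds will be usable. When the second aim begins, quantify the adenosine effect with a T cell specific measure, such as dye dilution in gated responders.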